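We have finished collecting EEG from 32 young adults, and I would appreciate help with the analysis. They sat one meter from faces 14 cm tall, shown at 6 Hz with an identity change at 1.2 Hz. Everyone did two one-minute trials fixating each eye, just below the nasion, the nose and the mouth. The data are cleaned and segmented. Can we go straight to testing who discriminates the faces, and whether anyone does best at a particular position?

Yes. What would undermine this analysis is a face of around 3°. At that size, the identity response is so faint that recordings like yours leave roughly one person in seven significant across all five positions, and fixation differences do not obviously go away. Your faces subtend about 8°, comfortably on the plateau that starts near 6.7°, so the standard procedure applies.

1. Average the two trials for each person and position, and compute amplitude spectra. Look for the 6 Hz response to confirm that the visual system followed the stream.
2. Use the group spectrum to choose the harmonics of 1.2 Hz, leaving out 6 Hz and its multiples. Apply the same set to everyone.
3. For each person and position, cut out spectral segments centered on those harmonics, add them together, and pool the occipitotemporal electrodes.
4. Estimate noise from about 20 surrounding bins, dropping those immediately beside the target and the two most extreme. Subtract the noise mean from the target to get the baseline-corrected amplitude. Divide that by the noise standard deviation to get z, and accept values above 1.64.
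5. Tally detection. Expect close to nine tests in ten to succeed, and around two thirds of people to succeed everywhere, though that second figure is loose. A cautious forecast is 0.85 to the fifth power, or about 45%.
6. Provided most people pass throughout, look for preferences. Within each person, flag any corrected amplitude that lies more than 2.5 scaled median absolute deviations above the median of the five. The scaling factor is 1.4826.
7. Invite flagged participants back to see whether the same position wins again. Judge someone a weak discriminator only after considering all their positions, as occasional misses are normal.

If you also want a single-position summary, the one below the nasion is reasonable, although its advantage is not firmly established. Your stimuli need no change.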